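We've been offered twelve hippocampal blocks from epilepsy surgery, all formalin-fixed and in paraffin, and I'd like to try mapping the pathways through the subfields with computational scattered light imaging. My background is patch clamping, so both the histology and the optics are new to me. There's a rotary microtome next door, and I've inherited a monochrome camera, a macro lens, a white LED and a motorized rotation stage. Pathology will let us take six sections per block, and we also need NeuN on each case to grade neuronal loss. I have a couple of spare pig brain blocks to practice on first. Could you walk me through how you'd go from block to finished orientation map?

I'd image one section per case in wax, then again after staining, rehearsing everything on pig first. The subfields are largely gray matter, where wax probably adds refractive contrast around fine fibers. Dewaxing can lose that signal, and staining only partly restores it.

1. Cut at 5 to 10 µm, perpendicular to the hippocampal long axis, with a histologist's help. Float at 40°C onto charged slides and dry overnight, below the wax's melting point.
2. Allocate two sections to scattering, left in wax, one adjacent to NeuN (at pathology's usual thickness), and three as spares.
3. Fix the camera above the stationary slide. Rotate the LED underneath, about 45° off axis, lighting the whole section without shining into the lens.
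4. Exclude room light and take 24 frames at 15° steps, at roughly 3 to 8 µm per pixel. Save raw images with fixed, unsaturated exposure, set separately for each scan.
5. Subtract dark frames and divide by matching images of a diffuser at each angle.
6. Find each pixel's peaks with the free SLIX package. Fibers run perpendicular to a pair of opposite peaks, and two pairs indicate a crossing.
7. Once you're happy with that map, dewax, stain with Luxol fast blue and cresyl violet, coverslip and rescan. Register the better map to NeuN to outline the subfields.

Check that orientations follow the alveus, and distrust uniform stripes, which suggest knife marks. If gray matter is weak, average several frames per angle. Cut all six sections in one sitting, since refacing wastes tissue.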